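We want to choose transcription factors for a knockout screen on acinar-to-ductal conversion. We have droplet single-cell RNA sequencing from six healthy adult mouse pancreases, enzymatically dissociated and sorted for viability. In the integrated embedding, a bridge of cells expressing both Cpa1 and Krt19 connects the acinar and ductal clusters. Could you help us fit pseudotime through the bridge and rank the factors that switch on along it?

Your ranking depends on whether the bridge contains single cells. Acinar cells adjoin terminal duct cells, and pairs that survive digestion and sorting can lift estimated doublet rates to around 30%, whatever the loading predicts. Pseudotime through such pairs would merely rank ordinary ductal genes.

First, recluster each pancreas separately and score cell cycle, retaining proliferating cells. Build a synthetic doublet by averaging the mean normalized acinar and ductal profiles. Remove the bridge as putative doublets if it meets four working criteria: it correlates with that mixture at 0.99 or higher, beating either parent alone; it has more UMIs and genes than both; it has no markers of its own; and it concentrates DoubletFinder calls at a 20% expected rate, with pN = 0.25 and pK swept per sample. Merge the cleaned samples and repeat at 10%.

If a bridge remains, confirm co-expression within individual cells in sections, then fit pseudotime. If it disappears, rare converting cells may still exist, but this trajectory cannot guide your screen.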